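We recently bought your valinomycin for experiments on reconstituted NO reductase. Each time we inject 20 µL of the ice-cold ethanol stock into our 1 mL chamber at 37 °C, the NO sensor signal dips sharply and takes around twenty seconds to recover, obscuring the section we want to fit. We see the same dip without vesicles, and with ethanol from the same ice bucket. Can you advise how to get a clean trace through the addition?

Your controls point to an injection artefact from the cold ethanol. Adding 20 µL cools the chamber by a few tenths of a degree before allowing for heat of mixing, and NO sensors respond to both temperature and solvent. The simplest fix is to add valinomycin before the reaction starts.

1. If the experiment allows, incubate the vesicles with valinomycin for one to two minutes, let the signal settle, then initiate turnover. Compare with a separate run containing the same amount of ethanol.
2. If you need to add it during turnover, make the stock 10 to 20 times stronger and inject 1 to 2 µL. For example, 1 µL of 1 mM gives 1 µM.
3. Bring a tightly capped working aliquot and the syringe close to chamber temperature. Inject into the stirred liquid, away from the sensor tip, without introducing bubbles.
4. Test this without vesicles but with NO present. If a dip remains, try deoxygenated ethanol, since dissolved oxygen consumes NO.

Should a small disturbance persist, use the blank to define a fixed exclusion window, injecting earlier so that enough NO remains. Fit both runs at the same low NO concentration, around 5 to 10 µM, since substrate inhibition can hide stimulation. Subtract the blank only if its shape is highly reproducible. Rinse the chamber with ethanol and then water between runs, as valinomycin carries over readily.

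Valinomycin can also directly inhibit a quinol-dependent NO reductase, masking stimulation from uncoupling. Yours may differ, so compare valinomycin with ethanol on detergent-solubilised enzyme, where no gradient forms. If it inhibits, measure respiratory control on fresh vesicles with about 10 µM CCCP alone, checked the same way.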